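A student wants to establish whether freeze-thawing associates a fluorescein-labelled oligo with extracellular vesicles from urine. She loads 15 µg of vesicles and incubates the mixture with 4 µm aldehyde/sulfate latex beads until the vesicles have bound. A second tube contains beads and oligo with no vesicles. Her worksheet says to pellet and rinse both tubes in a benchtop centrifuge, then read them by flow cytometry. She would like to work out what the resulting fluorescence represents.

The usual approach is to spin away free oligo, and its weakness is that vesicles may be lost too. Measured fluorescence is roughly F = rV + B, where V is vesicle-associated signal, r is the fraction retained, and B is background. Ultracentrifuging 15 µg of suspended vesicles can push r toward zero. These vesicles, however, are attached to beads that sediment at low speed, so rinsing retains them and that loss does not arise. She should wash as planned, confirm that the oligo-only beads are dark, and take F − B as her relative loading signal.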